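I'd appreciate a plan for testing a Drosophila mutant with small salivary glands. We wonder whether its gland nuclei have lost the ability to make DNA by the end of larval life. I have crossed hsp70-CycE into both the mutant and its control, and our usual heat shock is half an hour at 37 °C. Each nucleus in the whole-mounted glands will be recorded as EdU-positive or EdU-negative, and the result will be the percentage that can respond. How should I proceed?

Your usual shock will do. The bath needs lowering to 35 °C when someone wants nuclei at the same early moment of S phase, for example to map initiation sites. After 37 °C they start at scattered times, probably because they emerge unevenly from a transcription block. Your score is a yes or no for each nucleus, so differences in stage do not enter into it. By two to three hours after 37 °C, essentially all normally responsive nuclei should be replicating.

1. Collect third instars close to pupation from both genotypes. Match them by developmental stage, since the mutant may grow slowly. Few nuclei should still be replicating naturally at this point.
2. Leave some larvae of each genotype unheated to measure that background.
3. Heat the rest at 37 °C for 30 minutes in moist, ventilated tubes, with the larvae confined below the water level. Treat both genotypes side by side.
4. Allow about two and a half hours at room temperature, so that slow starters are counted.
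5. Dissect, incubate the glands for 7–10 minutes in PBS containing 4 µM EdU, and fix at once.
6. Detect the EdU, counterstain the DNA, and score coded slides. Count any clear incorporation as positive, whatever its pattern.
7. Calculate the positive percentage for each larva, and compare the increase over unheated background between genotypes, with larvae as the replicates.

Run the control genotype first to confirm that labeling is nearly complete in your hands. If it falls short, extend recovery toward three hours, but stop there, because induced replication appears to stall later on.

If the mutant stays negative, check that it actually produces Cyclin E after the shock. You can then report that it fails to replicate in response to Cyclin E within the period tested.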